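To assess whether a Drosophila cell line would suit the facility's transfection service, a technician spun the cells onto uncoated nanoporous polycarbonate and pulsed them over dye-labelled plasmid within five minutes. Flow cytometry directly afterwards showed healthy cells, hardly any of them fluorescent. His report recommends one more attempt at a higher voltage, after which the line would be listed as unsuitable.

Listing this line as unsuitable would blame the cells for what may be a failure of the membrane. The report assumes that the spin sealed them over the pores. A tight seal probably also requires adhesion in the first few minutes, and without it current can leak around a cell. Extra voltage risks damage while leaving that gap open.

He should first coat some membranes with about 12 nm of alumina, using atomic layer deposition at 90 °C. He should run these beside the uncoated ones, with identical pulses and the same five-minute delay, and read fluorescence at once against unpulsed cells exposed to the plasmid. Spare membranes should be watched over the next few hours, since clumping suggests poor adhesion and individual spreading suggests good contact. Substituting PVP or fibronectin is not a dependable shortcut on this timescale.

Alumina's large advantage is known from rat INS-1 cells, so this pilot must establish whether insect cells share it. He should also check expression and absolute cell numbers at 48 hours, because efficient plasmid delivery can cost cells.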